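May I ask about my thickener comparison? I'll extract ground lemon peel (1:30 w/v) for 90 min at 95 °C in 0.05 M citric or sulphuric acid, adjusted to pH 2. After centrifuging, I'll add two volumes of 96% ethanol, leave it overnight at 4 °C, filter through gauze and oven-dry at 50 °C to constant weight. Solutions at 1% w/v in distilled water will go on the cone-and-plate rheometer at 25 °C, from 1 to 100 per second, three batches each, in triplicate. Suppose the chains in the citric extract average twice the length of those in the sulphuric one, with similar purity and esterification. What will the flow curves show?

The first thing I notice is that the precipitate isn't washed, so some citrate or sulphate will dry down with the pectin. That lowers the true polymer concentration and screens the chains' charges, both of which tend to reduce viscosity. Could it hide a doubling in length? It would take a large imbalance between the powders, and you're supposing similar purity and esterification, so I'd expect it only to shift the size of the gap.

Doubling the length should raise intrinsic viscosity roughly 1.7-fold. At 1%, pectin coils generally overlap, which amplifies that difference, so my rough estimate is a low-shear viscosity two to ten times higher. Longer chains also relax more slowly and begin thinning at lower shear rates.

So the citric curve should lie clearly above the sulphuric one from 1 to 100 per second. It will probably start fairly flat and thin mildly towards the top, while the sulphuric curve stays closer to Newtonian. The gap may narrow, but the citric extract will be the better thickener throughout.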